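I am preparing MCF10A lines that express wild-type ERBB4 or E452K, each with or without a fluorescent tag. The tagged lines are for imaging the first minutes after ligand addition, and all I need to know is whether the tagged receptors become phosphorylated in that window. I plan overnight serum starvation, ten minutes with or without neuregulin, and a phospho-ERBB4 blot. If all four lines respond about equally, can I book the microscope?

Yes, and your protocol is the right one. It causes trouble when it is used to decide whether a variant is activating. In MCF10A, E452K matches wild type after a short pulse, and its excess shows after eight days without EGF. You are asking whether a receptor responds to brief ligand exposure, however, which is exactly what the pulse measures. A culture lasting eight days would not answer that.

Starve the four lines overnight and prepare paired dishes of each. Give one neuregulin and the other vehicle for ten minutes, then chill them and lyse with phosphatase inhibitors. Probe for phospho-ERBB4, total ERBB4 and a loading control, remembering that the tagged receptor will run higher on the gel.

Divide the phospho signal by total receptor, and compare each stimulated dish with its unstimulated partner. The untagged lines show what a normal response looks like. If a tagged receptor stays silent while its untagged version responds, rework that construct. If both tagged receptors show a clear, repeatable rise, go ahead with the imaging.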